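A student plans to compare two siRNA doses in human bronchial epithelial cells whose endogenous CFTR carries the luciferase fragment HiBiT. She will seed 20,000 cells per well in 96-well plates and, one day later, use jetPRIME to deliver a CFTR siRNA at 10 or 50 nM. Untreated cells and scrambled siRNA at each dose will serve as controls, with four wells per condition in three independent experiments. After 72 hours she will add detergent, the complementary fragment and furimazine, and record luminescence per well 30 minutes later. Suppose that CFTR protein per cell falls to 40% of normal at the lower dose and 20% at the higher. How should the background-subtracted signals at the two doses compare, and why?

For light to track CFTR, the tag has to be the limiting ingredient, so I'll check the amounts. After four days, I'd guess a well holds roughly 50,000 cells. At a rough 1,000 to 100,000 CFTR molecules per cell, that is about 0.1–10 fmol of HiBiT, or 1–100 pM in 100 µl. The complementary fragment is normally supplied far above that and binds with about nanomolar affinity, while furimazine is in the micromolar range. So little enzyme should not exhaust the substrate in 30 minutes, and the gradual fading of the glow will affect both doses proportionally. Low endogenous expression brings the signal closer to background, but this luciferase is usually sensitive enough for such amounts.

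My other concern is that she measures light per well, which is CFTR per cell multiplied by cell number. Could 50 nM siRNA leave fewer cells? If it left 10–20% fewer than the lower dose, the expected ratio of 2 would become about 2.2–2.5. It would take the loss of half the cells to make it 4. These are ordinary jetPRIME doses, and cultures seeded this densely will probably approach confluence, narrowing small differences in growth. Severe loss therefore seems unlikely, and the scrambled control at each dose would reveal and largely correct general transfection toxicity. Slow protein turnover needs no allowance, since the stated reductions already refer to protein.

I expect the 10 nM wells to give about twice the background-subtracted signal of the 50 nM wells, at roughly 40% and 20% of their matched scrambled controls. Each tagged CFTR molecule contributes one HiBiT, and detergent exposes both surface and internal pools to excess detection reagent, so half as much CFTR in a similar number of cells gives half as much light.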